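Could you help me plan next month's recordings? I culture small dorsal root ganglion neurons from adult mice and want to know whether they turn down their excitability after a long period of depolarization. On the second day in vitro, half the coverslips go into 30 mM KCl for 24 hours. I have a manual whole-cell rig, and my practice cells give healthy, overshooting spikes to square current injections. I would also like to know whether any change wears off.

Build the experiment around current ramps, with steps alongside in every neuron. A square injection can trigger one spike before sodium channels inactivate, even when sodium current is reduced. Step rheobase, the least current that fires the cell, may therefore barely move. Ramps require channels to stay available during a slow approach, which probably explains their greater sensitivity.

1. Patch within an hour of washing out the KCl. Note resting potential and input resistance, then hold at −60 mV.
2. Deliver 1 s ramps, adding 10 pA to the peak each sweep until firing is reliable or you reach 1 nA. Keep the duration constant, because slope affects the answer. Confirm beforehand that most controls fire within this range.
3. Determine step rheobase using 1 s pulses in 10 pA increments.
4. Count spikes at one, two, three and four times that current. Stopping earlier can miss a loss of repetitive firing.
5. Label each cell a single, repetitive or delayed spiker, with delayed meaning a latency of at least 100 ms at rheobase. Measure the first spike's half-width and fall time, which may shorten.
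6. Check that cells silent on ramps still fire to steps, usually once. That separates accommodation from a failed recording.
7. Take ramp rheobase and the fraction firing to ramps as your primary outcomes, using Fisher's exact test for the fraction. Enter nonresponders as censored at 1 nA, meaning that their rheobase was not reached by then. Discarding them would remove the least excitable cells and shrink the effect. Afterward, repeat the rheobase comparison with responders alone.
8. For recovery, return treated coverslips to normal medium for 24 hours and repeat everything against controls of equal culture age.

Report step rheobase too, since it can rise in some nociceptor populations. Attributing any change to sodium channel gating will take separate voltage clamp work.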